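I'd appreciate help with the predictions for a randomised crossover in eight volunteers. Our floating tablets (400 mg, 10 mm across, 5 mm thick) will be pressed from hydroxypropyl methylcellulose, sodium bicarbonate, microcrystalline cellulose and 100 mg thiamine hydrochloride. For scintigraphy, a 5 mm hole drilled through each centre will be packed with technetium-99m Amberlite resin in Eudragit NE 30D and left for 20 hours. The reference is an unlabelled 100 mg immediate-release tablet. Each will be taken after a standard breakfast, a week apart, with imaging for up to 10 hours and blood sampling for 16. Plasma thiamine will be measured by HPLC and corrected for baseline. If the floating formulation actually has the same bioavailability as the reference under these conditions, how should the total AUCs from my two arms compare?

Let's start with what the HPLC sees, which is plasma thiamine from any source. Baseline correction and matched breakfasts should largely handle endogenous and dietary thiamine. With similar clearance on both visits, our AUC then follows the dose swallowed multiplied by the fraction absorbed.

Now we draw the tablet, a 10 mm disc with a 5 mm hole right through it. The fraction drilled away is (5/10)², or one quarter. Assuming flat faces and a uniform blend, we lose 25 mg of thiamine and replace it with a drug-free plug. We are therefore comparing about 75 mg with an intact 100 mg reference.

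Could the plug also alter buoyancy or release? It could, although it covers the newly cut wall and leaves most of the outer gel-forming surface intact. A flotation and dissolution comparison would check that, but even identical behaviour would not restore the missing drug. Binding to the resin should be minor, since pertechnetate is carried on an anion exchanger and thiamine is a cation.

So if floating offers no advantage and bioavailability is equal, we should expect the floating arm's total AUC to be about 75% of the reference. Thiamine's partly saturable uptake could soften that gap in practice, but equal fractions absorbed give 0.75. Treating both doses as 100 mg would falsely suggest poorer bioavailability, while equal AUCs would imply about a third more absorbed per milligram. We should assay the finished, drilled tablets and preferably match the reference dose to them, or otherwise normalise each AUC to the actual dose.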